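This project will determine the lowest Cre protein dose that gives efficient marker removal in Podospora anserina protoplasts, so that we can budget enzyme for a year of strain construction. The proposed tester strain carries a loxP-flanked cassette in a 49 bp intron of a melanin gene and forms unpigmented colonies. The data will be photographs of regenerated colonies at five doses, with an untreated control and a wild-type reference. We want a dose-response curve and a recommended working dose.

Most analysts would begin by plotting the fraction of colonies as dark as wild type against dose. Here that could understate excision and lead us to buy too much enzyme. The loxP left in a short intron can delay and weaken pigmentation despite preserved splice signals.

We will therefore rebuild the tester with the cassette about 7 bp upstream of the start codon, deleting nothing and introducing no start codon in the scar. We expect the cassette to block pigment and the scar to be almost neutral. Because evidence is sparse and laboratories disagree, we will verify both expectations first.

Several excisants will be identified by PCR with two flanking primers and one cassette primer, requiring only a product of wild-type length plus the scar. Their colour onset and intensity, compared with parent and wild type from equal inocula, will fix the scoring day and threshold.

Only then will we plot positive colonies divided by all regenerated colonies, without counterselection, and choose the lowest dose near the plateau. Any data from the intron tester will be scored by genotype.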